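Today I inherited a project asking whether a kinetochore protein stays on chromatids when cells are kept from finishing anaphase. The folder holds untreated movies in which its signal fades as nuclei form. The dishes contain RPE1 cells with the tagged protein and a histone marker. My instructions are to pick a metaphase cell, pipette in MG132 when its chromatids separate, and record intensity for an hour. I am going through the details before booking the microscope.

Could the drug arrive too late? It would if its lag outlasted the remaining cyclin B. That is the difficulty in Drosophila S2 cells, where I would have to treat a whole set of metaphases and pick out those entering anaphase some 30–60 minutes afterwards. But my dishes hold human RPE1 cells, for which 20 µM at onset works. Treating them far ahead would just trap them in metaphase by preserving securin. I will follow the instructions I was given.

1. I will film untreated divisions under the same conditions, so that I know when nuclei normally return.

2. I will prepare the MG132 before choosing a cell. Even 1–2 minutes after onset is too late, so the pipette must be within reach.

3. I will find a metaphase in drug-free medium, record its baseline intensity and watch closely enough to catch the first separation.

4. At that moment I will add the drug to 20 µM, write down the time and leave it on. A minute or two earlier would also do, but onset is the cue I can see. Each attempt will need a fresh dish.

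5. I will record for the hour, counting the cell as held only if its chromatids stay separated and condensed, without nuclear reformation, long after controls exit.

6. In a spare dish, I will add 10 µM RO-3306 after 30–60 minutes of arrest. Blocking Cdk1 should cause almost immediate exit.

7. I will review each movie from start to finish. Held cells often drift back into a metaphase-like arrangement, and each chromatid mass may organise a spindle, so a final frame could mislead me. I will mark those changes on the intensity traces.

My report will describe an anaphase-like state with continuing Cdk1 activity and show the untreated traces alongside it.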